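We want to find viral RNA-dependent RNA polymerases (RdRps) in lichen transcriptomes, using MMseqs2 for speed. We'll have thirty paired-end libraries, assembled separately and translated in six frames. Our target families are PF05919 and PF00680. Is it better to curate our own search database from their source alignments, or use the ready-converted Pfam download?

A converted model inherits somebody else's choice of examples. If that choice lumped different families together, changing the software leaves them lumped, and matches to either get the same label.

These Pfam alignments have contained reverse transcriptase (RT) relatives, so strong matches aren't proof of an RNA virus. Lichen fungi, algae and bacteria can all express RT-like genes. I would suspect an inflated virus count, although its size with your material and software needs measuring.

Curate your own. Put each source alignment on a tree and use members with known functions to mark the RdRp and RT groups. If you find both, convert them into separate profiles, search with identical settings, and retain sequences whose RdRp bit score exceeds their RT score. Hold back some known RTs and RdRps as a test. They should fall on opposite sides of zero when you subtract the scores, and their spread will tell you which close calls to leave unresolved.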